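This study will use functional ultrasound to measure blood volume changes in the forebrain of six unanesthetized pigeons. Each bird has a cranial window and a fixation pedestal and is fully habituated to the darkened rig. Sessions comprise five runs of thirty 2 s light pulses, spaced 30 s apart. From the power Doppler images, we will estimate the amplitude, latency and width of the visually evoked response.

**Required conditions.** We will analyze sessions in which every pulse includes a noncontingent, 1 s offer of about 0.2 ml of water, following ethically approved overnight restriction. Free access will resume afterward. Unrewarded viewing invites sleep, which would probably attenuate the mean, and censoring it could leave insufficient trials.

**Quality control.** A piezoelectric sensor will register jaw activity, and lapses will prompt inspection for drowsiness or satiation. Frames will not be excluded merely for drinking, since rigid fixation with a free jaw permits very little head movement. Doppler signals are sensitive to tissue motion, however, so we will confirm stability in pilot recordings.

**Primary outcome.** To limit contributions from trigeminal and reward regions, we will sample only the responsive entopallium, delineated in run one. Runs two to five will be detrended, converted to percent change from the 2 s before onset, and averaged to obtain peak height, peak time and half-maximum width.

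**Interpretation.** Estimates will be reported as combined light and water responses, because coincident events cannot be regressed apart. Evidence that sipping sustains attention is informal, so we will also score eye opening on video.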